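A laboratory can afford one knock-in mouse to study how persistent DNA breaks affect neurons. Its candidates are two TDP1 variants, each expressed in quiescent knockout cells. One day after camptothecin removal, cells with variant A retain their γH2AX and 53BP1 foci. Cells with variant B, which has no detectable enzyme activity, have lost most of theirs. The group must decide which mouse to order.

1. Which detail deserves a second look?

B is inactive yet appears repaired. Both markers belong to one pathway and can disappear, in certain genotypes, while breaks remain. B could be the more severe variant.

2. What should decide the purchase?

Perform neutral comets on A, B, wild type, and empty vector in at least three independent experiments. Favor the variant with the greater vehicle-subtracted tail moment at 24 hours.

3. Can the group simply assume B is worse?

No, because such reversals have limited support. Confirm any mismatch through premature chromosome condensation.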